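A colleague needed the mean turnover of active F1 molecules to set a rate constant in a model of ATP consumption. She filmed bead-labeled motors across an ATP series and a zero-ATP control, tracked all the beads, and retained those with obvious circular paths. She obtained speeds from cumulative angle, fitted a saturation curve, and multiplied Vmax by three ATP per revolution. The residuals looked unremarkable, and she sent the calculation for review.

Review: The factor of three is right, but the speed may not represent active molecules generally. Many rotors look like blobs, and those with obvious circles can be slower. The model would inherit that deficit in full, and good residuals cannot rule it out. Adding blobs to the cumulative-angle analysis would introduce another underestimate, as spurious passages across the center lose rotations.

I recommend redoing both selection and measurement. Discard paired beads and tracks that switch beads, then obtain two-sided power spectra of x + iy. With F along the motor's direction and R against it, evaluate sum(F − R)/sum(F + R) between the drift cutoff and half the frame rate. That cutoff is the lesser of 10 Hz and 5% of typical speed.

For each bead's longest active interval, take speed from the center of a Gaussian fitted to F − R. Require at least 0.15 overall, 0.2 while active, and 80% of the difference area in the Gaussian, tightening until zero-ATP beads seldom pass. Then average, refit, and triple Vmax.

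Too little is known to apply a fixed correction. Comparing her original beads with the newly accepted ones, both measured spectrally, will show the effect here.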